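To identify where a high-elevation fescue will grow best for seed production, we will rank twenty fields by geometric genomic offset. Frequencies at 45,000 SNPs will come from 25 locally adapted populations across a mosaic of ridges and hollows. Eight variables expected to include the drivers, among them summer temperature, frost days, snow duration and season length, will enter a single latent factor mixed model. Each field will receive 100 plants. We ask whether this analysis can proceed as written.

I would examine how much the single model is being asked to disentangle. When explanatory variables nearly duplicate one another and observations are scarce, chance helps decide which receives the effect. Any score built from those coefficients inherits the accident.

The four named variables all reflect cold, and there are just 25 populations. Because the offset squares predicted genetic differences, coefficient errors probably push it upward, and by different amounts in different fields. A productive field could be rejected, and in terrain like this the ranking may be poorer than one from environmental distance alone. Planting 100 founders may secure establishment, but won't remove differences in growth.

Please revise the fitting before proceeding. Run one model per standardized variable, and assemble the eight effect vectors as columns of B. Score each field as dᵀBᵀBd/L, with d its differences from the source on the same scale and L the SNP count. Don't simply add eight single-variable offsets, which discards the cross terms. Shared effects will be counted more than once, but that can be the smaller error. Since the benefit is unconfirmed in real plantings, also rank by squared environmental distance, and mark fields where the two disagree as uncertain.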